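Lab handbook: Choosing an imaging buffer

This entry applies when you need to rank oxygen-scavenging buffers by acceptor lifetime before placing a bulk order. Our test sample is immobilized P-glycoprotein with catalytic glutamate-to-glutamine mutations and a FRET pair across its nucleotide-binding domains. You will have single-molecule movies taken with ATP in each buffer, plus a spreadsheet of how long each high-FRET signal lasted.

Ranking those durations directly could score reopening as bleaching, because a mostly closed mutant may reopen as quickly as wild type.

1. Measure closed occupancy and dwell time for mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with ATP and substrate, because either trap can fail.
2. Calculate k_bleach as irreversible losses while closed divided by total closed time, since reversible drops are not bleaching.
3. Apply 1/τ_closed = 1/τ_observed − k_bleach, because bleaching truncates dwells. Trust only traps that clearly outlast untrapped protein.
4. Rank buffers by acceptor bleaching within closed segments, censoring at openings, which works even without a trap.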